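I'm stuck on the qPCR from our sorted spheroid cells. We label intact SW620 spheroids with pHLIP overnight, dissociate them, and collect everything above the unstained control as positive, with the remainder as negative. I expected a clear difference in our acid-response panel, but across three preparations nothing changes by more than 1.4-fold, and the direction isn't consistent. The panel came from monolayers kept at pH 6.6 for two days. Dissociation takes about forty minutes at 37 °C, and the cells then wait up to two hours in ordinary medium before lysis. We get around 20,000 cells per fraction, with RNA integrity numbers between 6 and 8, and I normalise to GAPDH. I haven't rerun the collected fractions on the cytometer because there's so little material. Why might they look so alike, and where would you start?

My best bet is the gate. After long labelling, pHLIP can mark both the acidic core, where inserted peptide builds up, and the outer 50 µm or so, where it seems simply to adsorb. Your positives probably mix core and rim, and your negatives may be the dim layer between them, plus small or damaged cells. Start by checking your existing files for one shifted population, and whether brightness tracks forward scatter. Next time, label for 24 hours with 2 µM each of pHLIP and non-inserting K-pHLIP in a second colour, which marks the rim. Compensate, gate on live singlets, and compare pHLIP-positive, control-negative cells with pHLIP-negative cells.

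Handling is the next suspect, because nearly three hours at neutral pH lets short-lived transcripts reset while dissociation adds a shared stress response. Aim for 10 to 15 minutes in Accutase or TrypLE with gentle pipetting, keep everything cold afterwards, and sort straight into lysis buffer. Rerun a few hundred cells from a separate collection into buffer, which is enough to check separation.

GAPDH could also be hiding a difference, since hypoxia induces it and acidic regions are often hypoxic. Retest your leftover cDNA against two or three references such as TBP, RPLP0 and PPIA. Add CA9 and MKI67, as inner cells should have more of the first and less of the second. Your RNA quality is adequate for short amplicons.

Finally, the panel may not transfer, because your spheroids may never reach pH 6.6. To separate this from handling, lyse half of an acid-treated monolayer immediately and put the rest through a mock dissociation and wait, alongside neutral controls. If the signature disappears, fix the handling. If it survives, and the new fractions differ in CA9 but not your panel, suspect the panel or too little acidity.

The pattern can vary with cell line and peptide variant, so check an equatorial cryosection for a moderate rim, a dip and a much brighter core that lacks control peptide. If the core is dim, try longer labelling, larger spheroids (500 µm or more, with little necrosis) and less strongly buffered medium, or compare inner and outer cells using a brief Hoechst 33342 pulse, which reports depth rather than pH.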